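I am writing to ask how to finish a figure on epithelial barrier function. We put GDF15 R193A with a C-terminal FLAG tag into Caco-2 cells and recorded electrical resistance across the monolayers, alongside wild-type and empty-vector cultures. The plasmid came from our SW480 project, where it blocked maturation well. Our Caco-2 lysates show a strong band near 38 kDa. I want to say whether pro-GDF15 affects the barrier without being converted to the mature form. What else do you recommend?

A figure made now could credit the precursor with effects of mature GDF15. Caco-2 can generate mature-sized protein from R193A even though the mutation works in SW480. Your lysate band offers no reassurance, because wild-type GDF15 is also almost entirely precursor inside these cells. The medium blot below matters most.

1. Search the whole precursor, mature domain included, for two arginines separated by two residues. Each match is only a candidate, since folding may bury it. The motif at 209–212 is a proposed but untested explanation for escape.

2. Predict fragment masses at 0.11 kDa per residue, adding tags and glycans, and check which fragments keep FLAG. Cutting at the second motif removes 16 residues from the mature chain, or under 2 kDa, which is easy to miss.

3. Express empty vector, wild type and R193A in Caco-2 and SW480 side by side. Grow Caco-2 as you do for resistance measurements.

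4. Collect conditioned medium, reduce it and blot for FLAG, which excludes endogenous GDF15. Expect precursor at about 35–40 kDa and mature-sized protein at about 12–15 kDa. These sizes do not hold without reduction, because GDF15 forms dimers.

5. From unsaturated bands, calculate mature/(mature + precursor), and compare mutant with wild type within each line. You must measure this in your own cultures. Precursor held in the matrix can make the fraction too high.

6. If the small band persists, apply a convertase inhibitor and a metalloproteinase inhibitor separately, since the responsible enzyme is unknown. Test the second motif with a double mutant, confirming that it is still secreted, or determine the fragment's N-terminus.

7. Assign a resistance change to the precursor alone only if mature protein is negligible. Otherwise, repeat the experiment with a construct or barrier-forming line that passes this check, and describe the present cultures as containing both forms.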